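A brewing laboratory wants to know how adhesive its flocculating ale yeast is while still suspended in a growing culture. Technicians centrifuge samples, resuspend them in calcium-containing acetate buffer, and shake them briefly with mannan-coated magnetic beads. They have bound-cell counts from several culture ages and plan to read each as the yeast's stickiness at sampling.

Start with U, the binding of untouched cells. Pelleting and resuspension multiply it by a handling factor h, and changing the liquid contributes a chemical factor c. The recorded count is therefore M = U × h × c.

Replication cannot separate these terms, and gentleness does not guarantee that h equals one. For the force-activated adhesin Als5p, h can approach two after a single spin. That value cannot be assumed for brewing flocculins, which need their own check.

Both factors disappear if there is no transfer. So grow the yeast in buffered medium with enough calcium for binding, and slowly pipette 1 mL directly onto beads, at ten cells per bead. Because shaking also applies force, fix it at about 170 rpm for no more than ten minutes. This measures U.

To find h, spin a parallel sample and resuspend it in its own medium, making c equal one. Its binding, S, gives h = S/U. Use triplicates from at least two cultures, and accept the transfer only if h is one within the precision you need.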